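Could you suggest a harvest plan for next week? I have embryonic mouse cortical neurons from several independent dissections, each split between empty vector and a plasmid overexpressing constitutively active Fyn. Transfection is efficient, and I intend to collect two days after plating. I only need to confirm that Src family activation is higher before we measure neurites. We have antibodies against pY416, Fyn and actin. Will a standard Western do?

Yes, it will. Whole lysates can hide activation restricted to the plasma membrane, as after Csk knockdown, and that calls for surface biotinylation and a pull-down. Your Fyn is constitutively active wherever it sits, so the signal should rise throughout the cell. A pull-down-to-input ratio could even stay flat, since both terms would increase.

Lyse directly in hot SDS buffer, load equal protein within the linear range, and compare pY416 relative to actin within each dissection. Show total Fyn alongside it to confirm expression.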